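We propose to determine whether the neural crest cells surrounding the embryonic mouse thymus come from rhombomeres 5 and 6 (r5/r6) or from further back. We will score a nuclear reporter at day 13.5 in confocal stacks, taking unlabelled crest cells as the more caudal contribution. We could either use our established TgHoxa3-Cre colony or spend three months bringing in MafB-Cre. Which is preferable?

One might fear confusing crowded cells, but nuclear labelling in optical sections should resolve them. The weaker point is that one category is defined purely by lack of signal. Such a category inherits every cell that the method overlooks. In developing cortex, neurons left unfilled by a small tracer injection into descending tracts are often assumed to project within the forebrain, and the earliest-born group is thereby assigned without evidence.

Your equivalent would be r6 crest that escapes recombination and inflates the caudal contribution. The evidence concerns hindbrain neurons, so for crest this remains a suspicion.

I favour spending the three months. Within the hindbrain, TgHoxa3-Cre stops short of caudal r6, while MafB-Cre spans the whole segment. Cross each to the same reporter, adding Egr2-Cre to mark r5. Compare their caudal limits at day 11.5, and inspect the migrating crest in younger embryos too. Crest labelled only by MafB-Cre would suggest caudal r6, once macrophages and late Cre expression are excluded. Call a cell more caudal in origin only after showing that your driver labels crest leaving the full length of r6.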